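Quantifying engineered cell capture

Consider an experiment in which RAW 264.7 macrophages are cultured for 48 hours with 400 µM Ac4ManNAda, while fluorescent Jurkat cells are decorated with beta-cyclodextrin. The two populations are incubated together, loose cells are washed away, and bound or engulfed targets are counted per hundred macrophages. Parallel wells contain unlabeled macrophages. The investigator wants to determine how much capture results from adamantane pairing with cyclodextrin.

Subtracting the unlabeled wells tends to overestimate pairing, because adamantane is biologically active in these macrophages. Before any target arrives, labeling has raised CD11b and brought CD86 and F-actin close to the levels induced by a day in 100 ng/mL lipopolysaccharide. Nitric oxide is not induced, so the state should not simply be called M1.

A sound design measures capture in four conditions.

| Condition | Macrophages | Targets |
|---|---|---|
| A | Labeled | Cyclodextrin-bearing |
| B | Same labeled batch | Unmodified |
| C | Same labeled batch | Cyclodextrin-bearing, amantadine-preblocked |
| D | Unlabeled | Unmodified |

Recognition is estimated by A − B, and activation by B − D. Condition C should approach B, though reversible blocking may leave a gap.

To trace the activation, omit cyclodextrin and compare the full reagent with amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM, to offset poor uptake) and Ac4ManNAc (400 µM). Express marker fluorescence as a ratio to vehicle. Soluble adamantanes should partly mimic labeling, whereas ManNAc should not. Contributions from acetylation and endotoxin have not been excluded, so retain the Ac4ManNAc arm and test the stock.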